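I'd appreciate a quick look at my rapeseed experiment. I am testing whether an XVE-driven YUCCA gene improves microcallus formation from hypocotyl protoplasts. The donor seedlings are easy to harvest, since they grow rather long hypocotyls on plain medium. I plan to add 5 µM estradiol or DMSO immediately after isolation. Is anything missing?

Those long hypocotyls on plain medium hint at extra auxin, so your construct may be active without estradiol. Such leakage could already boost microcallus formation in DMSO and conceal the gene's benefit. Make identically handled, nontransgenic rapeseed your main comparator at every treatment: nothing added, DMSO, and 0.1, 1 and 5 µM estradiol. Check uninduced transcript levels against that parent by RT-qPCR. Run the doses both at plating and just before your cells start dividing, because waiting can improve the response.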